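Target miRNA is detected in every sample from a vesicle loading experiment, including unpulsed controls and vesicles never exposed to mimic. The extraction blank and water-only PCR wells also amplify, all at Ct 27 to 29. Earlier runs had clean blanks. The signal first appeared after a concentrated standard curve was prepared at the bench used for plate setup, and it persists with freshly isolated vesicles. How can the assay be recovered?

This is almost certainly contamination from the concentrated standard, and recovery means replacing exposed reagents and moving plate setup. Positive water wells place it in the PCR reagents or setup equipment, although upstream reagents may also be affected. Treat the affected runs as invalid, since this background cannot be reliably subtracted.

Discard opened water, primers, probe, master mix and RT reagents. Clean the bench, racks and pipette exteriors with fresh 10% bleach for 10 minutes, then rinse with water. Ethanol will not destroy the template. Borrow clean pipettes, as the barrels may be contaminated, and use filter tips.

Before running samples, test fresh reagents in a clean area with about eight PCR water wells, plus RT blanks and extraction blanks. Signal in the water wells means DNA, either cDNA or amplicon, is still reaching the PCR. Signal starting at the RT blank implicates RT reagents or stray RNA standard, while signal only in extraction blanks implicates the kit. If water stays positive, order new primers and probe and set up in another room.

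Resume after two clean runs, re-extracting from vesicle aliquots never opened at that bench. From then on, dilute standards elsewhere with dedicated pipettes, add them last, and never open amplified plates near setup.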